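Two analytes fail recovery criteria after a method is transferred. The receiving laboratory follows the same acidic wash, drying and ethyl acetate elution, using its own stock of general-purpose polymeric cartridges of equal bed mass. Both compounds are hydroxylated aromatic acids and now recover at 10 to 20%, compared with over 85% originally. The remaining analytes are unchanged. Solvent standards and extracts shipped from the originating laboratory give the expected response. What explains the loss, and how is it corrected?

The likeliest explanation is that the two cartridges have different sorbent chemistry. General-purpose polymers are not interchangeable at equal bed mass. With an acidic wash and ethyl acetate elution, Oasis HLB can lose most of a phenolic acid that recovers well from Bond Elut Plexa, so check which product each laboratory uses. The mechanism is uncertain, but polar sites such as HLB's pyrrolidone groups, or weakly basic sites, may hold these acids too strongly for ethyl acetate to release. The normal standards and shipped extracts clear the instrument, while the unaffected analytes argue against a general handling error.

The simplest correction is to use the originating laboratory's exact product. Ask for some of its cartridges and extract the same spiked pool on both types in triplicate, with one analyst and one set of reagents. Collect the load and wash separately, then follow the ethyl acetate with a second elution using 2% formic acid in methanol, about two 1 mL portions for a 60 mg bed.

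If the missing acids appear in that second eluate, incomplete elution is confirmed, and you can keep the local cartridges by adding this step. If they appear nowhere and the original cartridges work, try 5% ammonium hydroxide in methanol to release them from weakly basic sites. Neutralise promptly, since some phenolics oxidise in base.

Finding them in the load or wash indicates the next most likely cause, insufficient retention. Bring the sample to pH 2 to 3, limit methanol in the wash to 5%, and keep the bed wet before loading, especially with a plain styrene-divinylbenzene phase.

Should both cartridge types fail, look at local execution. Measure the actual sample pH, compare drying times and vacuum, and spike a blank eluate before evaporation to check for losses there. Extracting the acidified, salted sample directly with ethyl acetate is a reasonable fallback.

Any change of sorbent, eluent or extraction needs a partial revalidation covering recovery, matrix effects, accuracy and precision for all analytes, since a sorbent that suits these acids can lose polar neutrals. Then name the manufacturer and sorbent in the procedure, remove any unqualified "or equivalent", and use these two acids to check each new lot.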